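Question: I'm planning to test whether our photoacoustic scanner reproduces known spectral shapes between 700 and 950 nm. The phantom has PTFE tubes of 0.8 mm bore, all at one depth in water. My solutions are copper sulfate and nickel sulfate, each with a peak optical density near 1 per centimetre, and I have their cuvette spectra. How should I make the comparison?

Best answer: A bore that fine exposes the liquid to plenty of wall, which matters if a solute gathers on it and absorbs differently there. Aqueous indocyanine green does so in PTFE, probably by aggregating. It images as a ring and peaks about 20 nm redder than in a cuvette, mimicking instrument error.

Your absorbers, though, are highly soluble salts that keep their spectra in this tubing. They are the very standards used to expose that dye's behaviour.

Use the phantom as it is. Scan both with a water blank, average over each whole tube, and subtract background. At each wavelength, multiply the nickel signal by copper's absorbance divided by copper's signal. The result should match nickel's cuvette curve.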